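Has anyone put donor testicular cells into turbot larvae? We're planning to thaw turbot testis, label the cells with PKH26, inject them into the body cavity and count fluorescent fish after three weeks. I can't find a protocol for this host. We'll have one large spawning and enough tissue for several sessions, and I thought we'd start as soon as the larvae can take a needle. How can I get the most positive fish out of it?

Compare host stages before you commit the spawning. The youngest injectable larvae can be poor recipients. In Senegalese sole, another flatfish, about a quarter carry label after injection at the onset of metamorphosis, more than twice the rate in much younger or older larvae. Timing differs between species, so treat that as a reason to test turbot.

1. Arrange staggered batches so that you have larvae before metamorphosis, at its onset and late in it on the same day. Go by their development, without borrowing the sole's age in days.
2. Inject all three groups from one cell preparation, so that differences between thaws can't pass for a stage effect. Keep uninjected siblings for each.
3. At three weeks, fix in Carnoy's solution to avoid fixative autofluorescence and score against those controls. Divide fish with abdominal label by fish injected, and record survival separately.
4. Section a few positives from each group.

Adopt the stage with the best rate and label inside the gonad. If the rates match or the label lies outside, examine cell quality and scoring. If you can't get staggered batches, try the onset of metamorphosis first.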